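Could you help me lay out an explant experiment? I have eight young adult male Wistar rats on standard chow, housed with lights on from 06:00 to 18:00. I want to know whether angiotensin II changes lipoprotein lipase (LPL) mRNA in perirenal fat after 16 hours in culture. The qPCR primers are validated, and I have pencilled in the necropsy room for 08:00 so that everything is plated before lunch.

How this fat responds in culture depends on the rat's state at dissection. Angiotensin II lowers LPL through phospholipase C β4 (PLCβ4), which is abundant from the middle of the light phase until lights-off. Fat taken at lights-on or mid-dark can be unresponsive even in fed rats. Your slot, two hours after lights-on, is untested and close to an unresponsive time.

1. Move the booking to 12:00, six hours after lights-on. This is the most important change. Start euthanasia then, take the remaining rats shortly afterward, dissect promptly and record each time.
2. Provide chow and water until euthanasia, including in transport cages. Fasting lowers PLCβ4 and can erase the response.
3. Freeze a piece of each pad, and divide the rest between vehicle and 1 µM angiotensin II for your 16 hours. This reference dose far exceeds circulating levels.
4. Keep any preincubation constant and never pool depots, since inguinal fat responds in the opposite direction.
5. For each rat, calculate ΔCt = LPL Ct − reference-gene Ct, then ΔΔCt = treated ΔCt − vehicle ΔCt. Fold change is 2^(−ΔΔCt).

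The evidence for this window is thin and limited to young adult males, so noon is a sensible default rather than a proven optimum. Before committing your cohort, run a pilot with collections at 06:00 and 12:00. Compare ΔΔCt directly between them, and use its spread to decide whether eight rats are enough.

If LPL does not fall, review the collection times and food access, and measure PLCβ4 protein in the frozen pieces before calling the hormone inactive. You can also treat explants with 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the downstream pathway works.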